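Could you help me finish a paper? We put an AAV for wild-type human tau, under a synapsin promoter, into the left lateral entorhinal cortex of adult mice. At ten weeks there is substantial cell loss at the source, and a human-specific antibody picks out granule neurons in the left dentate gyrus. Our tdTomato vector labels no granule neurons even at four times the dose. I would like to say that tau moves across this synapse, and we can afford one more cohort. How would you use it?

Use it to see what tdTomato does when the pathway is dying. Your granule neurons may have been transduced by vector freed from degenerating terminals, which could account for all their tau. The fourfold control offers no reason to favor tau movement, because a reporter that stays put in healthy axons can appear downstream when they break apart.

1. Use a few mice to confirm your toxic dose and find a harmless one. Percent survival is the left entorhinal neuron count divided by the right, multiplied by 100. Check lateral perforant terminals by zinc staining. General synaptic markers can mislead you when other fibers sprout.

2. Divide the rest among low tau, toxic tau, tdTomato alone, and tdTomato mixed with toxic tau. Whatever you cut for cost, keep the mixture. Use the same capsid, synapsin promoter and ten-week interval throughout, and bring tdTomato alone to the mixture's total particle number.

3. Score granule cell bodies for both proteins. If red cells occur only where the pathway degenerates, regard the spread as nonspecific and suspect the vector. If degeneration yields tau-positive cells with no tdTomato even after antibody amplification, your interpretation gains ground.

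4. Ask whether those cells make their own tau. Do in situ hybridization for transgene RNA, and test isolated granule cells for vector genomes, since whole hippocampus includes entorhinal axons. Tau in the absence of both supports protein transfer. Please include this, as the evidence for vector release is circumstantial and red cells could also have absorbed leaked reporter.

5. Should you later test a treatment, read its effect beside entorhinal survival. Saving terminals might simply release less vector.

If you submit now, write that granule neurons contained human tau following pathway degeneration and that you cannot separate protein transfer from vector transfer. None of this disproves tau propagation in disease.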